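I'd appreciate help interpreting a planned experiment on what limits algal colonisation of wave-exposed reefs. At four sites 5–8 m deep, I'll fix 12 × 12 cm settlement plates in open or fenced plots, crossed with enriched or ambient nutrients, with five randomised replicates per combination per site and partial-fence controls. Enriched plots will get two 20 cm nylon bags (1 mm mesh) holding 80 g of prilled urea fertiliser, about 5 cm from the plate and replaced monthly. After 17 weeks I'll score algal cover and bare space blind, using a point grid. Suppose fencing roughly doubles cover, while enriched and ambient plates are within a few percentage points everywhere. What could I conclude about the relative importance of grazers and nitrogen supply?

I'll start with how long the fertiliser lasts. Urea is about 46% nitrogen, so 80 g supplies roughly 37 g, which would be over a gram a day if released evenly through the month. But ordinary prilled urea has no slow-release coating, and its solubility is roughly a kilogram per litre of water. The prills are only a millimetre or two across, and surge will pump many litres through a 1 mm mesh bag within minutes. I would expect them to disappear in minutes to hours.

Against that, I have a replacement interval of about 720 hours. Even allowing a generous full day per refill, the plates would be enriched for only four or five of 119 days, and more probably for under 1% of the experiment. Nothing will linger nearby, since flow of roughly 10 cm per second crosses a plate in about a second. Could the algae store enough from each pulse? Some can bank nitrogen for days or longer, but the first pulse meets a bare plate, and later ones meet small recruits with limited uptake rates and reserves. That is unlikely to substitute for sustained supply.

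For the fences, I wonder about reduced flow or shading. These would have to double cover by themselves, and the partial fences should reveal an artefact that large.

If partial-fence plots resemble open ones, I would conclude that grazers strongly limit colonisation. I could not conclude that nitrogen is unimportant, or rank it below grazing, because the enriched plates will have experienced ambient water almost throughout. Similar cover is what I would expect even with real nitrogen limitation. I would switch to coated controlled-release fertiliser, set the replacement interval by weighing dried trial bags after deployment, and verify enrichment from water at the plate surface late in each interval and from algal tissue nitrogen.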